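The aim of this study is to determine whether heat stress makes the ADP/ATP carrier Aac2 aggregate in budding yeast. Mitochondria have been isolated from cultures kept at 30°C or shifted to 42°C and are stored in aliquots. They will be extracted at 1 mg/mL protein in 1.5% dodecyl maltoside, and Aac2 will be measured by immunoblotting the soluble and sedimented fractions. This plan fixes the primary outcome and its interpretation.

Aac2 is an integral membrane protein, so its pellet signal after mild extraction may include incompletely dissolved membrane and loose assemblies. Counting all of it could overstate aggregation.

Each lysate will therefore be divided after an input sample is taken. One portion will be sonicated in detergent before centrifugation, initially with eight 5-second pulses on ice. Both will be spun at 20,000 × g for 15 minutes at 4°C. Washed pellets will be dissolved to the starting volume in buffered 8 M urea with 1% SDS, and equal volumes will be blotted.

The primary outcome is the difference in pellet/(pellet + supernatant) between heated and unheated samples after sonication. A valid run requires fractions that sum to the input, extraction of porin and a heat-stable matrix protein, and retention of a known heat-aggregating protein in the pellet.

A persisting excess will support aggregation. An excess confined to unsonicated portions will be reported as detergent-insoluble but sonication-sensitive. Because evidence for this approach is narrow, a pilot will increase the pulse count until the Aac2 share plateaus with controls intact.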